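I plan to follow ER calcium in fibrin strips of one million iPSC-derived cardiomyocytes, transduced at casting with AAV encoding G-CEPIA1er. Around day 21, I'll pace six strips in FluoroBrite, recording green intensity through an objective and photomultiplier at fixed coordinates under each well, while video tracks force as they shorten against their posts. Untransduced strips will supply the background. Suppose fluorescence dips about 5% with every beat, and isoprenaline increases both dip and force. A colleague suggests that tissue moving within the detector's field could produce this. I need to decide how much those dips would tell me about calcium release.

G-CEPIA1er dims when calcium leaves the sarcoplasmic reticulum, but it is a single-wavelength sensor with no internal reference. The photomultiplier sums light from whatever tissue occupies its field, so the signal depends on the amount and position of sensor as well as on calcium.

A strip pulling on flexible posts shortens, thickens and may shift sideways or out of focus. Shortening is typically a few percent or more, so movement could plausibly change intensity by the whole 5%, in either direction. It would recur with every beat and grow with isoprenaline, just as release should. Untransduced strips cannot correct this, because they lack the bright sensor whose movement matters.

I need to record the same strips with contraction suppressed and calcium cycling preserved, using mavacamten or para-aminoblebbistatin, and confirm on video that they are still. Dips that persist and deepen with isoprenaline would support increased release, particularly if depleting the store abolishes them. Strips expressing calcium-insensitive GFP would show the size of the motion signal, and a co-expressed red reference would help correct it during force recordings. A dip that begins before shortening would be encouraging, but would not validate its amplitude.

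On their own, then, these dips would tell me little about calcium release. My colleague is right, and I should run the motion-arrested recordings before interpreting either their size or the isoprenaline response.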